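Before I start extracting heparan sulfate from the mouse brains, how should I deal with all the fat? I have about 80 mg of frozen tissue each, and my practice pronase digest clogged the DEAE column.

Make an acetone powder before the pronase step, and add a chloroform/methanol extraction, because acetone alone leaves much of the brain's phospholipid behind. Heparan sulfate stays with the protein pellet.

Homogenize each 80 mg sample in 1.5 mL of ice-cold acetone, leave it for an hour at -20 °C, and spin at 10,000 g for 10 minutes. Extract the pellet with 1.5 mL of 2:1 chloroform/methanol, then with 1:2, mixing for an hour each in solvent-resistant tubes in the hood. Tissue can float in the 2:1 mixture, so leave room to add an equal volume of methanol before spinning. Rinse with acetone and air-dry briefly, since a rock-hard pellet digests poorly. If you want to avoid chloroform, use two extractions with 3:2 hexane/isopropanol.

Resuspend in 1 mL of 50 mM Tris, 2 mM calcium chloride, pH 7.5 to 8, with 0.1% Triton X-100 and 1 mg/mL pronase. Rotate overnight at 37 to 40 °C, adding fresh enzyme if pieces remain. DNA can also clog the column, so inactivate the pronase at 95 °C for 10 minutes, cool, and treat with about 100 units of Benzonase and 2 mM magnesium chloride for two hours at 37 °C.

Spin at top speed for 15 minutes, collect the liquid from beneath any fatty film, dilute fivefold in loading buffer, and filter at 0.45 µm. Load onto about 0.3 mL of DEAE-Sephacel in 50 mM sodium acetate, 0.2 M NaCl, 0.1% Triton, pH 6. Wash with 20 bed volumes, then another 20 without Triton, which interferes with UV and MS. Elute with five bed volumes of 1.5 to 2 M NaCl and desalt.

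Try one spare piece first and inspect the digest before loading. A milky digest calls for more solvent extraction, a stringy one for more nuclease, and a lumpy one for more pronase. If flow is still poor, bind and wash the resin batchwise in a tube.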